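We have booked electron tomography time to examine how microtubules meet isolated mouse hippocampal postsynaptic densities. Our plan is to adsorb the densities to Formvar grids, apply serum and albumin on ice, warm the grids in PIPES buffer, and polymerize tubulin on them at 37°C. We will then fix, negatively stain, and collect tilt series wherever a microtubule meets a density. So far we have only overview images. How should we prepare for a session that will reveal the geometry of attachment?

Replace the warm buffer step with 15 minutes at 37°C in 10% goat serum containing protease inhibitors at 1:100. Keep your cold blocks, adding inhibitors to that serum too, and rinse briefly before applying tubulin.

Formvar blocked only on ice can retain microtubules at assay temperature, perhaps because warming uncovers adhesive sites. Buffer supplies nothing to cover them. A microtubule stuck beside a density can make a convincing junction in a tomogram, and extra resolution will not necessarily tell you what brought the two together.

Support for this remedy comes from one assay system, so screen before your session. Run tubulin on empty grids left unblocked, blocked cold, or blocked cold and warm. Confirm polymerization on the unblocked grids, and extend the warm treatment if the doubly blocked ones are not almost clear.

Next, use random overview fields to establish that densities contact microtubules more often than size-matched latex beads treated identically. Only then choose tilt series targets. Some will still be chance contacts, and contact alone cannot separate capture from nucleation.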